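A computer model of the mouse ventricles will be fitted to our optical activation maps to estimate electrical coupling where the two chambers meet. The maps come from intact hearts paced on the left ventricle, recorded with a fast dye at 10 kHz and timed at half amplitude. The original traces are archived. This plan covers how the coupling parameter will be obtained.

A direct fit could invent poor coupling to explain a delay that never occurred. Right ventricular upstrokes often end in a slow phase, probably septal fluorescence, which shifts half-amplitude times roughly 2 ms later. We will first locate such traces, retime all sites at the derivative peak of the initial fast rise, and fit both sets of maps. Retiming only about halves the error, so a 1–2 ms lag at those sites will not justify reduced coupling. These magnitudes are tentative, and unipolar electrograms will be needed to establish a real delay.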